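Anyone streaking bacteria from a soybean nodule expects a well-isolated colony to descend from one cell. Sometimes two different organisms found it together, probably as a clump, and remain partners through repeated streaking. They are then mistaken for one variable strain. The general difficulty is that a patch of growth shows where something landed, without showing how many landed there.

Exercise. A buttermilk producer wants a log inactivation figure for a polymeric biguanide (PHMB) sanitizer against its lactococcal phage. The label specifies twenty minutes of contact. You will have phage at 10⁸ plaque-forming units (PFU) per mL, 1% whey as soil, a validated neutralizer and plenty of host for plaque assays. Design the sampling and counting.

Solution. Here too, founders are inferred from patches, and founders that travel together will be undercounted. The plaque replaces the colony, and surviving phages replace the hidden partners. Missing them makes the sanitizer look stronger than it is.

You need one fact that the analogy cannot supply: PHMB can clump phages that are still intact. Neutralizer validation won't reveal it. Vortexing with detergent can part the nodule bacteria, but nothing equivalent is validated here, so your design must aim at detection.

In three trials with water controls, sample before addition and at 2, 10, 20 and 30 minutes. Dilute immediately 50-fold into neutralizer, then plate serial tenfold dilutions past the first expected blank. For each, calculate PFU/mL = plaques × 50 ÷ (mL plated × dilution). Titers should agree across dilutions and not rebound over time beyond control scatter. If they repeatedly jump about, tell the producer "not quantifiable, aggregation suspected". If they are orderly, report a PFU reduction, and request electron microscopy to look for stable clumps.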